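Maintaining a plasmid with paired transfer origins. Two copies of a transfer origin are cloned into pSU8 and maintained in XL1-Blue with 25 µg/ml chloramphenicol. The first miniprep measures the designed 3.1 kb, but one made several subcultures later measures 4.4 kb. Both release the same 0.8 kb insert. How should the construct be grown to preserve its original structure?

With a troublesome insert, even routine chloramphenicol doses can select plasmids carrying host IS10 just upstream of cat, probably through increased resistance. The backbone gains 1.3 kb, so checking only the insert misses it. Confirm by PCR and sequencing across the cat promoter. Retransform with the unaffected DNA, using about 10 µg/ml in plates and broth from the outset, provided this suppresses untransformed cells. Keep passages few. The lower dose rests on limited evidence and only reduces the risk, so continue sizing both backbone and insert.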